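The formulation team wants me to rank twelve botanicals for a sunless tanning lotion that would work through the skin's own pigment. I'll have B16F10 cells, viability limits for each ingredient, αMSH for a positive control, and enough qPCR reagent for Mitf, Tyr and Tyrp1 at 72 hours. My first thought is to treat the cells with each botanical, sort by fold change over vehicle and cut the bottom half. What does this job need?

That sort could bury a good ingredient. B16F10 cells grown alone can show no rise in these genes with a melanogenic extract, yet respond when a little αMSH accompanies it. I don't know whether any of my twelve behave this way, so I'll run each near its non-toxic limit both with and without 0.2 nM αMSH.

I'll confirm that this hormone dose does nothing alone, then use it as the baseline for the combinations' 2^(−ΔΔCt) values. The team will get both rankings, with combination-only hits marked "active with priming" and kept for melanin testing.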